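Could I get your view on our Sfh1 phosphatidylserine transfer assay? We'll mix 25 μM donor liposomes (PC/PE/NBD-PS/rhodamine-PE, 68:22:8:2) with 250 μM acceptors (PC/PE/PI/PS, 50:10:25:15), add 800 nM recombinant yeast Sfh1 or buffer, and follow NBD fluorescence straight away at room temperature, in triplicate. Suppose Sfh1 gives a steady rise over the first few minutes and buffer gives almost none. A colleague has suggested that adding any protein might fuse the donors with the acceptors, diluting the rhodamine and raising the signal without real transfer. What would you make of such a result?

Fusion would indeed dilute the rhodamine and raise NBD fluorescence, and a buffer control can't exclude it. However, fusion is not something proteins generally cause. Both of your liposome populations are negatively charged and rich in PC, with modest PE, so they repel each other and form stable bilayers. Merging them would normally take millimolar calcium, a strongly cationic or membrane-inserting protein, or detergent. Sfh1 is a soluble Sec14-family protein with a pocket for one phospholipid, present at about one molecule per 340 lipids. Unless your preparation carries such contaminants, fusion extensive enough to explain the rise is unlikely.

I would also consider whether Sfh1 simply extracts NBD-PS and holds it away from the quencher. You have 2 μM probe, about 1 μM of it in the outer leaflet, so 800 nM protein could matter if it filled with probe. But the accessible unlabelled lipid is in more than hundredfold excess and includes plenty of PC and PI, which compete for the pocket. Only a small share of Sfh1 should hold probe at any moment, and loading alone would tend to give a brief burst followed by a plateau.

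I would read a steady rise over a nearly flat buffer trace as Sfh1-mediated transfer of NBD-PS to the acceptors, and use the buffer-subtracted initial slope as the activity. The rate applies to the fluorescent analogue and may differ for natural PS. An unrelated soluble protein at 800 nM would answer your colleague directly, and I would expect it to look like buffer.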